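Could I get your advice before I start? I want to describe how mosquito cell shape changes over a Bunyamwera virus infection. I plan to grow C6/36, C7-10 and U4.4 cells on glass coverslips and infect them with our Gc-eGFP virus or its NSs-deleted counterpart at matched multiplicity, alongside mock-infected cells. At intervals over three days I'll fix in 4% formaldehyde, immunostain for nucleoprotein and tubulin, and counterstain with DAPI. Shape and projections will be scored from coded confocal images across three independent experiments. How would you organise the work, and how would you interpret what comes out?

I'd settle seeding density first, because crowding changes shape and hides projections. With a doubling time of roughly a day, mock cells could multiply eightfold over three days. Starting at 5 to 10% coverage leaves them at roughly 40 to 80%, whereas starting half confluent exhausts the space in a day. Sparse seeding and time-matched mocks should handle this, especially if you compare fields of similar density.

Matched multiplicity may also give different infected fractions across lines. Five infectious units per cell nominally infects over 99%, but a tenfold lower efficiency in one line gives only about 40%. Your nucleoprotein stain reveals this, so score positive and negative cells separately. Use it to define infection, since Gc-eGFP may become visible later.

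Fixation could lose the finest projections, but formaldehyde should preserve overall shape and substantial extensions. Add it at culture temperature, wash gently and avoid chilling the microtubules. Phalloidin would reveal actin-rich projections that tubulin misses.

Your plan should give a sound description. Grow everything at 28°C, fix at about 8, 16, 24, 48 and 72 hours, and titrate the matching supernatants. Collect stacks down to the glass and score area, elongation, and projection number and length against each line's own mock. I'd expect little cell death, with any changes strongest during acute virus production and easing as persistence develops. Compare the two viruses at similar nucleoprotein levels as well as similar times, because a weaker response without NSs, particularly in RNAi-competent U4.4 cells, may reflect reduced replication.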